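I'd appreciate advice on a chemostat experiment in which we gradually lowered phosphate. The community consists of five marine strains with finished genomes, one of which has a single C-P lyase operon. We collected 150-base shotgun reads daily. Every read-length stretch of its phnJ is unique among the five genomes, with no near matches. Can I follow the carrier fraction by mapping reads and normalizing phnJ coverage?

Yes, you can. Single markers become unreliable when fragments of unknown proteins in a community can pass for the target, and that is when partner subunits must corroborate them. All your genomes are known, and nothing else in them resembles this phnJ.

Map the reads to the five genomes together. Divide phnJ depth by the mean depth of several universal single-copy genes, summing each gene's depth across the strains first. Plot that fraction by day with its counting uncertainty, and read it as the share of cells carrying the operon.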